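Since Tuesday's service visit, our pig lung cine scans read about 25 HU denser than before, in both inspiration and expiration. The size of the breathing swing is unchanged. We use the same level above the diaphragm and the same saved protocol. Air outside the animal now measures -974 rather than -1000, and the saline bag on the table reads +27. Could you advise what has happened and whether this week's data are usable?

This is almost certainly a CT number calibration offset introduced at the service, and your data should be usable after correction. Air, saline and lung have all risen by about the same amount, which a change in the pigs could not explain.

Breathing swings in HU and time constants are unaffected, provided the masks cover the same tissue. Absolute values do need correcting: gas fraction reads about 2.5 percentage points low, lung mass is overestimated (by roughly 8% at -700 HU), and voxels will have crossed aeration thresholds.

Measure air and saline in each affected scan and compare them with a pre-service scan, since saline normally reads slightly above zero. If both shifts agree within a few HU, subtract that offset, about 26 HU, from copies of the images. If they differ, use a linear rescaling through the two reference values. Then rerun segmentation and analysis, and confirm that aortic blood matches your earlier unenhanced scans.

Before the next animal, scan a water phantom with your protocol to document the error, run the air calibration, and scan it again. Water should be within about 4 HU of zero. If it isn't, ask the engineer to recalibrate at your tube voltage and confirm that no reconstruction settings changed. Keep the originals, record the correction in your methods, and leave the saline bag in future scans.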